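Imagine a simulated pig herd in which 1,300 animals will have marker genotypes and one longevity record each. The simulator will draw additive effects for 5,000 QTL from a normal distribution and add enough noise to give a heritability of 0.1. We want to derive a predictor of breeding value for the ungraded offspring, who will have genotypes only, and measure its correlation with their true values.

With 5,000 QTL, each locus contributes only a sliver of the genetic variance. Small reference sets and low heritability favour a tuned random forest when a simulated pig trait has about 50 QTL. However, its lead is gone at 100, and by 5,000 its accuracy has dropped roughly 0.1 while GBLUP's has hardly moved. The usual derivation therefore applies.

Each record is a mean plus a breeding value plus noise: y = 1μ + g + e.

Markers track the QTL, so write g = Zu, where Z holds allele counts centred by twice their frequencies, 2pⱼ. Many small effects justify giving every marker effect the same variance. It follows that Var(g) = Gσ²g, where G = ZZ′/[2Σpⱼ(1 − pⱼ)].

Independent noise adds Iσ²e to the variance of the records. Regressing offspring values (o) on reference records (r) then gives

ĝₒ = Gₒᵣ(Gᵣᵣ + λI)⁻¹(y − 1μ̂),

with λ = (1 − h²)/h². This is GBLUP. Set λ to 9, predict the offspring, and correlate those predictions with their true values.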